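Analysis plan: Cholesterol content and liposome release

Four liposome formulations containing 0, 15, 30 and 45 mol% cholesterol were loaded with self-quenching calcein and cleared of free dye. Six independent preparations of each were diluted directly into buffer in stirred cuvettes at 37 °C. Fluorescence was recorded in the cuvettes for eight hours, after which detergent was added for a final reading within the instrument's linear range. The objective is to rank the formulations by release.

The standard dequenching analysis will be used. Rankings of vesicles can be distorted when released material must cross a synthetic membrane before detection, because vesicles may associate with that membrane to an extent that depends on composition. Such designs call for comparing rate, lag and retention across membrane materials for every formulation. Here the dye is detected in the same liquid into which it escapes. No separating membrane is present, so that comparison is unnecessary.

Percentage release will be calculated as 100 × (F − F0)/(Fmax − F0). F is the reading at a given time, F0 is the initial reading, and Fmax is the reading after detergent, corrected for the added volume.

The primary outcome will be percentage release at eight hours, with the independent preparation as the unit of analysis. Formulations will be compared by one-way analysis of variance, followed by Tukey comparisons with 95% confidence intervals. Full time courses will also be plotted. Lower release will be interpreted as better calcein retention by the liposomes under these conditions.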